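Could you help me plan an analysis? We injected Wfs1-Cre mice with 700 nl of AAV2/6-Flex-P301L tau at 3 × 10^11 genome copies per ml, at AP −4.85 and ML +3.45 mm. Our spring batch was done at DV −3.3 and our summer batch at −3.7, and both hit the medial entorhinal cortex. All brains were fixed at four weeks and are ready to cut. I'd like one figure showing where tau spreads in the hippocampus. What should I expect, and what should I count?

Hippocampal labeling in this model arises when entorhinal neurons make tau and pass it to cells in their target regions, so the pattern depends on which neurons the injection reaches. Wfs1-Cre alone does not guarantee a CA1 destination. Your −3.3 batch should show tau in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate. Your −3.7 batch should show dentate tau and weaker CA1 labeling. The deeper site may recruit Wfs1 stellate cells that join the perforant path, but that is unproven.

Give the figure separate dorsal and ventral panels, since pooling would blur the two patterns. Assign animals from histology, because needles do not always land where intended. Ask a labmate to map each injection's center and ventral reach without viewing the hippocampus.

Cut serial sagittal sections from around 0.9 to 3.2 mm lateral. In both CA1 and the dentate, count cell bodies with human tau intensity at least twofold that of negative neurons in the same image. For each mouse, calculate (CA1 count / CA1 area) − (dentate count / dentate area). I expect positive values for dorsal placements and, more cautiously, negative ones for ventral placements.

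The evidence is too limited to promise a ratio, and your depths are confounded with batch. Inject a Cre-dependent reporter at both depths in one session, matching age, volume and serotype. Co-stain for Wfs1 and reelin, and see whether the axons terminate in CA1 stratum lacunosum or the dentate molecular layer.

Lastly, add some tau mice for collection at one week, when labeling should be largely entorhinal. Save sections from your current brains for in situ hybridization too, since CA1 expresses Wfs1 and could express stray vector. Dentate cells lack Wfs1, so somatic tau there argues for transfer.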